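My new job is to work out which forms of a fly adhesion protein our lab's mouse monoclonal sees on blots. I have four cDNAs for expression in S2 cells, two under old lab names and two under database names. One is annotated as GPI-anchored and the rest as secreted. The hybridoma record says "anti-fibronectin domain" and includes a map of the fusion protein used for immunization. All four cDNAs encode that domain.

A quick answer of "all four" could have us reading a blank lane as failed expression when the antibody simply cannot bind that isoform. The fusion protein might continue beyond the fibronectin domain into a variable tail, so I need its actual endpoints.

I will translate the cDNAs first, since four names might amount to only two or three proteins. Then I will lay each protein against the immunogen from end to end and mark where it diverges. Complete matches should react. Incomplete matches stay open, including any that share just the start of a tail.

To decide those, I will tag each distinct protein, trying just upstream of the anchor signal for the GPI form so that processing leaves the tag on. I will blot lysate and medium with empty-vector controls, using our monoclonal and rabbit anti-tag together in two colors. Tag without monoclonal signal means expressed but unrecognized, which I can back up with a common-domain antibody.

Whatever stretch all the positives have and all the negatives lack is my candidate epitope, pending a deletion test. If everything reacts, I can only place it somewhere in the shared sequence.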